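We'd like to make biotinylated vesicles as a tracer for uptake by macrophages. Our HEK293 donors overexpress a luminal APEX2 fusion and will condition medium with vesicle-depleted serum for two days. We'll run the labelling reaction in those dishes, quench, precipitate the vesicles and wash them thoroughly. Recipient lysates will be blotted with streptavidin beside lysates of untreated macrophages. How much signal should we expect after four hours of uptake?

Macrophages have their own biotinylated proteins, but your untreated lane will identify those bands. My concern lies earlier, in making a tracer from particles while they are still spread throughout a culture. Labelling at that stage tends to mark the cells and leave the released particles essentially blank, most likely because they are so dilute. Gathering them afterwards cannot supply a label they never received.

Your donor cells will be biotinylated, then, but the vesicles will carry little or no detectable biotin. Expect the recipients to look like the untreated control even if they take up vesicles avidly, which would read falsely as no uptake.

Make the tracer from a pellet instead. Harvest the medium with no reagents added, clear it, ultrafilter about tenfold and precipitate with polymer. Incubate the unlysed pellet in 500 µM biotin-phenol for 30 minutes, add 1 mM H2O2 for one minute, and quench. Wash thoroughly, particularly to remove azide. Whether uptake survives this treatment needs its own test, but first blot an aliquot of the vesicles and require a clear smear over a no-peroxide pellet.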